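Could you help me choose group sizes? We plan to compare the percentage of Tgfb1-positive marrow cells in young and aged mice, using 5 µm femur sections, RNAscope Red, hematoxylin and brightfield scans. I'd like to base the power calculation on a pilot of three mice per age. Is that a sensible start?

Your calculation will rest on spotting small marks against a dark, crowded background. Such readouts keep the strong signals and lose the weak ones, and replication can't correct the bias.

Here, tightly packed nuclei will hide red dots in small marrow cells while megakaryocytes stay obvious. Your pilot percentage will probably be too low, and you could end up sizing a study that mostly tracks megakaryocyte frequency.

The red product happens to fluoresce, so photograph the same pilot fields through a TRITC/Cy3 filter before calling any cell negative. No restaining is needed. Outline cells in brightfield and count dots in fluorescence. Image a dapB negative-probe section at identical settings, set thresholds that fewer than 1% of its cells pass, and confirm preserved RNA with a positive probe. Then calculate group sizes from the fluorescence percentages and their variation between mice.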